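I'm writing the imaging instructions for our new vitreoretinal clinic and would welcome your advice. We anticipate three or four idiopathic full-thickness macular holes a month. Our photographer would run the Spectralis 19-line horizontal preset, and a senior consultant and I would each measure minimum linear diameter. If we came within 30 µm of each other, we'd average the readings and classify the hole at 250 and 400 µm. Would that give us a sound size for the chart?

I would change the acquisition first. You and the consultant could agree perfectly and still share the preset's bias. Whatever the reader's seniority, it comes out around 50 µm lower on average than a radial scan, which alters the classification in about one case out of five.

Ask your photographer for a 24-section radial scan, moved by hand onto the middle of the hole and redone if it slips. Each of you should then find the slice where the hole is broadest and measure the tightest gap in that slice. Keep the calipers parallel to the pigment epithelium and off any operculum.

Double reading is fine, but expect some pairs to miss your 30 µm tolerance, since differences of up to about 60 to 80 µm occur with either pattern. Review those together.

Keep the horizontal preset for any protocol that requires it, or for applying a guideline based on it. For the chart, add a mandatory scan mode field and classify each hole from your agreed radial measurement.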